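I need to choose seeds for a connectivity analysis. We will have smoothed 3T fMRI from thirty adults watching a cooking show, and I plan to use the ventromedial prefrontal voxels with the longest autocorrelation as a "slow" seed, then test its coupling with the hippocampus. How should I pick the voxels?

Simply taking the slowest voxels could select those with the worst signal. In recordings like yours, longer autocorrelation tends to accompany lower temporal signal-to-noise ratio (tSNR), for reasons still unsettled. Labs report mixed results, so first plot each person's decay times against tSNR, the pre-denoising mean over the temporal standard deviation. If slopes are consistently negative, regress out tSNR and rank the voxels again. The new ranking is not necessarily truer. Publish both maps, draw a seed from each, and claim only the hippocampal coupling that both seeds support.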